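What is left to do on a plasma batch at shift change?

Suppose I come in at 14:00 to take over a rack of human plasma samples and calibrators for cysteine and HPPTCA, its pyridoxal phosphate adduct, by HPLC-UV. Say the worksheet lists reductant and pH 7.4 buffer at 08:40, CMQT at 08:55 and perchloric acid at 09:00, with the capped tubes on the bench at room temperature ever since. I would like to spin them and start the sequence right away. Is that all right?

The entry that matters is the acid at 09:00. By 14:00 your tubes will have had five hours at room temperature with both CMQT and acid present, so yes, they are ready.

Trouble arises when someone injects shortly after precipitation. Cysteine is labelled in the five minutes before the acid, but the HPPTCA peak continues to grow for about five hours after it. Early samples then read low against finished calibrators, and early calibrators push later results up. Cysteine looks much the same throughout, so you judge readiness from the worksheet times. Your batch has reached the plateau, and another wait would gain you nothing.

Here is how to finish it.

1. Keep the calibrators with the samples. They are on the same rack and share the same times, so they are fully reacted too. A fresh set injected immediately would bring back the error that this schedule avoids.

2. Leave the contents as they are. CMQT is added once, before the acid, and that has been done.

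3. Centrifuge for ten minutes at 4 °C to pellet the protein, and transfer the supernatants to vials.

4. Equilibrate a C18 column for an acetonitrile gradient with 0.1 M trichloroacetic acid at pH 1.7, and set the detector to 355 nm.

5. Load the vials and inject. The autosampler needs no cooling, because the labelled HPPTCA derivative is stable for at least 48 hours. A sequence that runs overnight is fine.

6. Integrate cysteine and HPPTCA separately, and read each against its own calibration line. The HPPTCA peak does not grow at the expense of the cysteine peak, so the morning on the bench calls for no correction to cysteine.

Put the tubes in the centrifuge when you arrive and run the batch as you intended.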